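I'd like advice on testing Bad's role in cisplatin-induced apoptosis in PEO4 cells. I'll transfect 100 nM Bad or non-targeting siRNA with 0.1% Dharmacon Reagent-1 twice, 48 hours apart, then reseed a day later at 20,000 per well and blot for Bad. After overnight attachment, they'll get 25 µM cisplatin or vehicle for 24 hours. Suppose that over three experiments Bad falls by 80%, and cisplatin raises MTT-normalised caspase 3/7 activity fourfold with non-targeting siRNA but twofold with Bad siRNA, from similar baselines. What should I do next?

Lipid transfection and 100 nM siRNA can stress cells and shift their sensitivity to cisplatin, but your non-targeting cells receive the same reagent, RNA dose and reseeding. To create your difference, that general stress would have to act unequally on the two groups. Their similar baselines give no hint of that, and the fourfold control response shows that transfection has left plenty of apoptosis to measure.

So your result supports Bad contributing to cisplatin-induced caspase activation in PEO4 cells. An 80% knockdown halves the fold induction, or removes about two thirds of the rise above baseline. The remainder could reflect residual Bad or other BH3-only proteins.

Next, take the usual step for any knockdown finding and confirm it with a second, independent Bad siRNA or by rescue with siRNA-resistant Bad, keeping your transfection conditions as they are. Then run a cisplatin dose response with annexin V staining and a clonogenic assay to learn whether the lower caspase activity translates into more surviving cells.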